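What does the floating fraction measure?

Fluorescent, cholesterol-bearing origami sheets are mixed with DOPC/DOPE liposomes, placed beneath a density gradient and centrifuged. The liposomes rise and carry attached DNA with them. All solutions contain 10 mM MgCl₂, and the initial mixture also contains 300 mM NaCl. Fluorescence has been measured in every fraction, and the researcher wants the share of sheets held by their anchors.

Floating signal divided by total signal equals (A + M)/T, where A is anchored origami, M is origami held only by magnesium bridges, and T is the total. Isolating A/T requires eliminating M. Added NaCl cannot guarantee that, because liposomes leave it behind and enter magnesium-containing layers.

Therefore, exchange the sheets into magnesium-free 50 mM HEPES, 500 mM NaCl, pH 7.6, and use it for the liposomes and every layer. This reasoning extends gel evidence that is mixed across labs, so confirm folding by microscopy and check that anchor-free sheets do not float.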